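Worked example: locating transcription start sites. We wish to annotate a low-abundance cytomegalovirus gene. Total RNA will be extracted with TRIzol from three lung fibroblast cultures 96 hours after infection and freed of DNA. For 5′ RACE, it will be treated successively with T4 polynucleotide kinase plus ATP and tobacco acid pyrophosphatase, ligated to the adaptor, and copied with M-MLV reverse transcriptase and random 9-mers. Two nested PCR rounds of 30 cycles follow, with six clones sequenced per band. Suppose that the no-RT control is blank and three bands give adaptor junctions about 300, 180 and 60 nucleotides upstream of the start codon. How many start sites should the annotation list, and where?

An adaptor junction marks a start site only if ligation was restricted to capped ends. RNA ligase needs a 5′ monophosphate, so cap-selective RACE first uses a phosphatase to disable broken RNA, then uses tobacco acid pyrophosphatase (TAP) to expose a phosphate on capped molecules alone. Here the first enzyme is a kinase. It leaves existing monophosphates in place and converts 5′ hydroxyls into further ligatable ends. After TAP, true starts, processing sites and breakpoints all have the same chemistry.

Broken ends would matter little if they were very rare, but that cannot be assumed. Cells 96 hours into infection contain decay intermediates, and overlapping viral transcripts can supply fragments spanning a weakly expressed gene. Sixty PCR cycles can turn a few such molecules into a sharp band, with shorter products favoured. Nor would the error disappear across cultures or clones. Preferred cleavage sites recur, and six identical clones may descend from one ligation event.

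The blank no-RT control differs from the sample only in reverse transcription, so it shows that the products came from RNA but says nothing about caps. Likewise, the adaptor junction excludes a simple reverse transcriptase stop, but not a break. The 180 and 60 ends could be fragments of the longer RNA, and even the 300 end could derive from a transcript starting farther upstream.

The annotation should therefore list no confirmed start sites from these data, only three RNA 5′ ends of unknown cap status at about −300, −180 and −60. The −300 end is the most plausible candidate, but the true number requires a test. The RACE should be repeated with alkaline phosphatase in place of the kinase, followed by phosphatase removal and parallel reactions with and without TAP. Only junctions that survive phosphatase treatment and depend on TAP should be annotated as starts.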